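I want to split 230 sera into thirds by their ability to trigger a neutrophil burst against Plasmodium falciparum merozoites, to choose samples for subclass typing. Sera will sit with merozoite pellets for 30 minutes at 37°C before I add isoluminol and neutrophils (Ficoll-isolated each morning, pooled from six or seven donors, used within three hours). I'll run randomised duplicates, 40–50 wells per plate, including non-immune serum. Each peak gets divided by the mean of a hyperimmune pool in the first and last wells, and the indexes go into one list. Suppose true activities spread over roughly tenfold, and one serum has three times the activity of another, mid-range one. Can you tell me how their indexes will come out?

What I need to check is whether dividing by the hyperimmune pool really removes the differences between runs. Neutrophil batches can differ considerably in output, but sample and reference share the same cells, so a general change in responsiveness cancels. What survives is a change in relative response, for example if Fc receptor variants favour one serum's subclass mix. Pooling six or seven donors averages much of that away. I would guess at residual shifts of roughly 10 to 25%, whereas reversing this pair needs a threefold distortion.

Then I consider timing, because the burst develops within minutes and wells aren't started simultaneously. With only 40 to 50 wells, the lag should be short. References at both ends centre any steady drift, and randomisation keeps it unrelated to serum activity. This should add some scatter without reordering well-separated samples.

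Background is the part that doesn't cancel on division. As a rough illustration, if the two sera have specific signals of 0.3 and 0.9 of the pool's, and background adds 0.1 to every well, their indexes become 0.36 and 0.91. The ratio shrinks to 2.5, but the order is preserved, and the non-immune wells will show the actual size of this effect.

I expect the stronger serum's index to be clearly higher, at roughly two and a half to three times the other's, even on different days. It should land in the top third and the mid-range serum in the middle third. A single list is suitable, with swaps mostly confined to sera near the cutoffs.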